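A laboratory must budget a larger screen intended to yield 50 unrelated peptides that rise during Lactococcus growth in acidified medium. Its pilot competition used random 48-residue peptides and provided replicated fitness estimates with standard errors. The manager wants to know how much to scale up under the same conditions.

Cluster the pilot sequences and budget from families. Each founding insert is one random draw. Propagation adds near-identical mutants, which can clear read filters in every replicate and tend to share their founder's fitness. Sequence counting therefore weights each draw by its descendants, and one founder may contribute a fifth of all entries.

To restore equal weights, group by single linkage at a stable mismatch cutoff and score each family's most precise member. With k significant risers among F families, the rate is k/F, so you need about 50F/k detectable families. Binomial limits on k/F give the budget's range.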